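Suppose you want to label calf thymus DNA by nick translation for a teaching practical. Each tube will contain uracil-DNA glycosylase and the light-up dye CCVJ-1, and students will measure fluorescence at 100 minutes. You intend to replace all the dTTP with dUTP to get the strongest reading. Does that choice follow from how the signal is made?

Light comes from dye trapped at abasic sites. Those sites come from excised uracils, which come from dUTP. To a first approximation, then, more dUTP means more light.

That inference fails in extended one-pot rolling circle amplification of M13mp18, where high fractions lead for only about 100 minutes and fractions under 2% finish brighter. Your students, however, will be reading nick translation at 100 minutes, and for that reaction and time, full substitution is brightest. The simple reasoning gives the right answer, so prepare the tubes with 100% dUTP.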